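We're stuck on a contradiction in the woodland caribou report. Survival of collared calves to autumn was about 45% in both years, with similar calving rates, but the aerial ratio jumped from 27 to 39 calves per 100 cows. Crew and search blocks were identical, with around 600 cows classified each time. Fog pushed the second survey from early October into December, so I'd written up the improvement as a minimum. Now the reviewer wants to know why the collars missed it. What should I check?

Check first whether the December survey sampled a different mix of cows, because the collars may have missed nothing. I'd withdraw "minimum", since observed ratios can rise through autumn even while calves die. The reason is uncertain, but cows with calves may join conspicuous groups later than other cows, so October can read low even with identical crew and blocks. Cows without calves leaving your blocks or moving into timber by December would also raise the ratio.

The quickest test is to plot any collared cows on both survey dates, split by calf status. Compare the proportions inside the blocks and, if recorded, actually seen. Do the same for October and December within each year. Then compare group sizes, locations and the share of calfless groups on the flight sheets. Large groups being calf-poor in October but not December would support this explanation.

If you have older autumn surveys, regress ratio on day of year and year, keeping periods of growth and decline separate and checking that dates haven't simply drifted with year. Subtract the daily slope times the delay from 39, and repeat with both confidence limits, even if the slope is nonsignificant. Otherwise, try rough scenarios from a slight fall to 20 extra calves per 100 cows over two months. Your 12 fits within that.

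Next, put intervals on both datasets. Other things being equal, going from 27 to 39 requires survival to rise from 45% to about 65%. With, say, 30 collared calves a year, each estimate carries roughly 18 points either way, so a real improvement could have gone undetected. Compare collaring dates too, since catching only early-born calves tends to overstate survival. Bootstrap the aerial ratios by group, although with 600 cows, chance alone is an unlikely explanation.

Then check classification against any photographs. Small yearlings called calves, or cows called young bulls, would inflate the ratio. Bulls that had cast their antlers and were called cows would lower it, so that error cannot explain the jump.

If the records can't settle it, tell the reviewer: "The aerial ratio was higher in the second year, but that survey was about two months later, which can itself raise the ratio, so improved survival is not established. Collared calf survival gave no evidence of improvement." Next year, book spare October weather days and, if affordable, refly the blocks in December to measure the seasonal effect.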